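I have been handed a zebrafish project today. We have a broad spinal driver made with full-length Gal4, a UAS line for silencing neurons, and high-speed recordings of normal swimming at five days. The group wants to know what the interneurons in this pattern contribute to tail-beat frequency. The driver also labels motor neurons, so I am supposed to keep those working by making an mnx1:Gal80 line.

I see why mnx1 was suggested, but being a good motor neuron marker does not mean its promoter will deliver enough Gal80 against our driver on day five. In flies, a Gal80 line made from a co-expressed gene can outperform the one named for the cells. I have no such ranking for these fish, so I need to compare candidates. Otherwise, partly silenced motor neurons could pass for an interneuron phenotype.

I will list what our motor neurons express along the cord, starting with mnx1, islet genes and cholinergic markers. For each promoter, I need to note which motor pools it misses and which interneurons it might also protect.

The deciding test is each candidate combined with our own driver and a UAS fluorescent reporter. At five days, independently stained motor neurons should lack reporter at every level that matters for swimming, while target interneurons stay bright. Suppression of some other driver will not settle it.

Then I will record swimming with each Gal80, without it, and in parental controls. A fish that swims may still have a leak, so I will interpret the recordings with the staining.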